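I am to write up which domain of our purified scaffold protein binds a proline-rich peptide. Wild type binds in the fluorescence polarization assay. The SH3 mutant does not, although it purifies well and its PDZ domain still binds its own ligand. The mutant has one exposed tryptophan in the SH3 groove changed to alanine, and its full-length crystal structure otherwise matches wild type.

Ordinarily I would credit the altered domain, which can mislead when removing a long stretch disables an intact neighbor. Good yield and a working PDZ domain would not protect me from that. Here, though, only one surface side chain has changed. Chain length, domain spacing and fold are preserved, so I have no reason to scan the flanks or test replacement linkers. I'll plot both titrations, fit the wild-type affinity, give a lower limit for the mutant's dissociation constant, and assign peptide binding to the SH3 groove.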